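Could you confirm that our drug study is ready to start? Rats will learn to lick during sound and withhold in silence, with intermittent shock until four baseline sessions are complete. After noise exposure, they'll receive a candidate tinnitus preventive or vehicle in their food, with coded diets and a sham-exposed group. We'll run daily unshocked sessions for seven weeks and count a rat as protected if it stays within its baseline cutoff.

It needs one change first. You define success as a trained behavior staying where it was, yet you withdraw what kept it there just as treatment begins.

Avoidance is continually updated by experience. Once a forbidden response repeatedly goes unpunished, animals make it more often, whatever their state of health. In your study, a rat fully protected by the drug would still discover that licking in silence had become harmless. So would the shams. All three groups would tend to exceed the cutoff, and you could discard a useful compound because hardly any rat qualified as protected. Coding the diets does nothing to prevent that.

Continue the final training schedule, at the same current, in the drug, vehicle and sham groups. That means a one-second shock just strong enough to break spout contact, usually 0.25–0.75 mA, on no more than half of silent licks. Spare the first two seconds of each silence, and allow at most two shocks per preceding band and ten per session. Punishment this limited holds controls steady without erasing tinnitus-like licking, so the drug still has something to prevent.

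Compare the proportions consistently above cutoff in weeks five to seven, because nearly all untreated exposed rats are positive early on. Before decoding the diets, confirm that the shams stayed within their cutoffs on that unchanged schedule.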